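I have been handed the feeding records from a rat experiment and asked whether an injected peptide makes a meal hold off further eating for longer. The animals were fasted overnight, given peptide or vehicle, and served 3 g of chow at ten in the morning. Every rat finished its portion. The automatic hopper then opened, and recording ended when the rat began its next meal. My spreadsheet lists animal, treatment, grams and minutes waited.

Most people would divide minutes waited by grams eaten and compare the groups. That misleads when earlier meals leave food in the gut, or when meal sizes vary and baseline waiting gets divided by different amounts. Here, though, every rat started empty and ate the same 3 g. There is no earlier meal to carry forward, and the ratio simply rescales the wait. I will calculate it for each rat, compare treatments as usual, and report the difference with a confidence interval, as applying to this meal after a fast.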